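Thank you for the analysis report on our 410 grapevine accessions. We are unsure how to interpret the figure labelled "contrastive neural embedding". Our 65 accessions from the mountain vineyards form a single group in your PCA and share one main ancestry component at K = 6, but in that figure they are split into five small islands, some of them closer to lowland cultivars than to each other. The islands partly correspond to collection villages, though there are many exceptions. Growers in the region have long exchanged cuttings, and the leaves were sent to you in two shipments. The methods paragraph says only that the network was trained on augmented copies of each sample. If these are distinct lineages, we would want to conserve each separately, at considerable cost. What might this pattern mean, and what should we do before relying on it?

The islands are most likely an artefact, so don't fund separate conservation on this figure alone. Contrastive networks can fragment a continuous population, and distances between islands are unreliable. They could also represent clones or close families, given the exchange of cuttings, or a shipment effect. Distinct lineages are least likely.

Ask for these checks, in order:

1. Estimate pairwise kinship, keep one accession per clone or close family, and rerun.
2. Colour the plot by shipment, missingness and heterozygosity. If islands follow these, regenotype a few vines from each together.
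3. Retrain with five random seeds and different, documented augmentations to see whether membership persists. If the augmented copies only had genotypes hidden, add random allele changes, since hiding alone can capture ancestry less well, though it may not explain these islands.
4. Run PCA and ADMIXTURE on the mountain accessions alone, without duplicate clones.

Consider separate lineages only if the groups survive all four. Meanwhile, preserve every distinct genotype.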